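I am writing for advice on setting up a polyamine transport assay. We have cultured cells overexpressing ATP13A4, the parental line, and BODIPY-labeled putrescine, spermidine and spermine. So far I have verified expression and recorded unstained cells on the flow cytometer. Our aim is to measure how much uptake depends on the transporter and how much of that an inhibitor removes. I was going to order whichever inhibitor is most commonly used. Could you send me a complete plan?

Build the assay around methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes with all three probes. The common choice, benzyl viologen, can reduce native uptake in one line and have no detectable effect in another that overexpresses ATP13A4. Relying on it could hide a tenfold or greater rise in uptake. It may act on an upstream step that differs between cell types, but that is unproven.

1. Add a line expressing catalytically dead ATP13A4 D486N. Test parental, wild-type and mutant cells with both vehicle and blocker.

2. Prepare medium with heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine as a precaution, since it inhibits nitric oxide synthase, which supports endosomal polyamine uptake.

3. Treat with 10 µM MGBG for 30 minutes. In your pilot, give separate wells 1 mM benzyl viologen for 90 minutes. The overexpression evidence is confined to one cell background, with no purified-protein tests, so check both.

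4. Incubate with 1 µM labeled polyamine for two hours. Wash, record mean fluorescence by flow cytometry, and subtract the unstained background.

5. Measure viability and avoid longer exposures, as overexpression sensitizes cells to MGBG. Excess unlabeled polyamine is a risky replacement, since around 1 µM spermidine or spermine can halve overexpresser viability within a day.

6. Take wild-type vehicle minus mutant vehicle as the transporter-dependent signal. Then calculate fraction blocked = 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

7. Confirm that MGBG appreciably lowers only the wild-type signal. If you need deeper blockade, titrate within tolerated doses. Should either drug do nothing while wild-type cells far outshine the mutant, trust the genetic comparison.

When you write this up, describe MGBG as an uptake competitor. It is not specific to ATP13A4, and it also inhibits S-adenosylmethionine decarboxylase, an enzyme of polyamine synthesis.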